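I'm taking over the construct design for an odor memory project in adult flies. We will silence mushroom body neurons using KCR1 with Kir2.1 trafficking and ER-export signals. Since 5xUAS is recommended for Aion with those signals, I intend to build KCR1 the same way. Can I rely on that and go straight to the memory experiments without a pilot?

No, because nobody has established how well KCR1 silences at 5xUAS. That recommendation addresses Aion, which at 20xUAS in larval A08n impairs nociceptive behavior before activation. The validated 20xUAS KCR1 lines silence, sometimes incompletely, and leave unlit memory intact, so I'll request those.

I'll compare memory in unlit, retinal-fed flies with driver-only and effector-only controls. If it differs, I'll block stray light and retest, trying lower expression only if the difference persists. If it matches, I'll confirm inhibition and recovery and run the project at 20xUAS.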